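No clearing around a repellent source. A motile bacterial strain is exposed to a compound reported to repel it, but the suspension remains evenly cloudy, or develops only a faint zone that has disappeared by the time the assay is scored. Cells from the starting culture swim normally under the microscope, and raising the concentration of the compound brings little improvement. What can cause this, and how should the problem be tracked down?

A faint zone that vanishes most often means the gradient has flattened or the cells have adapted before scoring. Photograph every minute or two for 30 minutes against a dark background, alongside a solvent blank and a known repellent.

1. If clearing appears and fades, score earlier and use a sustained source, such as a 2% agar plug containing the compound.
2. If the known repellent also fails, check motility in the assay itself. Use gently washed, exponential-phase cells in aerated buffer, just visibly turbid, with any agar at 0.3% or less.
3. If cells stop swimming near the source, suspect toxicity or pH. Neutralise the stock, unless acid is the stimulus, and try tenfold dilutions.
4. If only the known repellent works, the receptor may be absent or uninduced. Try the published strain and growth conditions.

If results remain unclear, add the compound under the microscope and watch for an immediate burst of tumbles or reversals. To test escape itself, film the first 30 seconds around a microneedle releasing it too slowly to push cells. With acids, also check bulk pH, since one dose can acidify the whole chamber and may mask escape.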